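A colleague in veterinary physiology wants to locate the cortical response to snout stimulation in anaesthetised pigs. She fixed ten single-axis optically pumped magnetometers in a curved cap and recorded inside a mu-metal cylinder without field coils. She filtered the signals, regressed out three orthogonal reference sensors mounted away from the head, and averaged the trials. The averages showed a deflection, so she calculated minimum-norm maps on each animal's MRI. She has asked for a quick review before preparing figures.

What stands out is that reference regression is the only spatial cleaning applied to a small array in a passive shield. Distant references do not see exactly the field at the head, and what they miss can be large enough to displace a source maximum, even when the average looks respectable.

She should add first-order homogeneous field correction and test it. Her deflection may shrink by about half, because a brain field looks partly uniform across a small cap. That is no reason to reject the step, since the noise may shrink much more.

1. Remove faulty channels first, or the correction will spread their noise. Keep the filtering and regression.
2. Put the unit orientations of the n remaining sensors into an n × 3 matrix N. Multiply the data by M = I − N pinv(N). Second order would consume eight of her ten dimensions, so she should avoid it.
3. Replace the lead field L with ML, so that the model allows for the lost amplitude.
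4. Epoch, recompute the covariances and invert at rank n − 3.
5. Run the uncorrected analysis on identical channels and trials. For both versions, calculate the signal-to-noise ratio, SNR = |peak mean − baseline mean| / baseline standard deviation, at sensors and sources. The peak window should suit the pig's response latency.
6. Keep the correction if SNR rises across animals and the maximum is plausible for the snout area. Distrust maxima where the lead field norm is small. Ideally, report SNR from trials that played no part in this choice.

Support for this approach comes from one human system, so the comparison matters. Nearly parallel sensors covering only one field lobe could lose too much. She can check by calculating ‖Ml‖/‖l‖ for the snout area's lead field l, which should exceed the fraction of baseline noise retained.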